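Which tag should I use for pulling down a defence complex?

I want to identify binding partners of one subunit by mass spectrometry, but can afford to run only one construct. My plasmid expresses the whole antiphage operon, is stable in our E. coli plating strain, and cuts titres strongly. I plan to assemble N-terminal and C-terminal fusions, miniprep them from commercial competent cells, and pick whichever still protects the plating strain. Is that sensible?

Change one thing: skip the commercial cells and put the assembly reactions directly into your plating strain. Cloning strains do not always tolerate complete defence systems, and their surviving colonies may contain only disabled operons. You could reject a perfectly good tag, or pay to analyse a complex missing a subunit.

Get whole-plasmid sequences, because the damage can lie far from the fusion. This behaviour is not established for every system, but an untagged assembly run in parallel will check yours. If it and the fusions show differing knockouts, try another host before redesigning tags.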